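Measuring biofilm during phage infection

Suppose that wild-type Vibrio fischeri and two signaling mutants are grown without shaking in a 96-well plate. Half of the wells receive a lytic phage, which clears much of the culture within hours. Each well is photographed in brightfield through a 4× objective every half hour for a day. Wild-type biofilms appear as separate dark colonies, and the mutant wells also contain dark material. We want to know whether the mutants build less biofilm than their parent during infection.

Summing everything darker than background can give the wrong answer. After lysis, cells that make little or no matrix can gather into large aggregates that wild type lacks, possibly because released polymers push them together. These may supply most of a mutant's signal, hiding or even reversing its defect. The remedy is to calibrate on a strain that cannot make matrix.

1. Grow a mutant lacking essential matrix synthesis genes, with and without phage, beside the other strains for the whole run. Its infected wells matter most, because blanks and uninfected cultures may never show aggregates. A regulatory mutant will not serve, and redundant matrices may require several deletions.
2. Invert each image, normalize local contrast, apply a Gaussian blur, use one fixed threshold, and median-filter the mask.
3. Compare the areas of connected objects in infected matrix-null wells with those of wild-type colonies over time. The false objects may be the larger ones, so removing specks is insufficient.
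4. Choose a maximum area that rejects aggregates but retains mature colonies, and apply it to every well.
5. Sum inverted intensity within the retained mask to obtain biomass. Report aggregates as a separate phenotype.
6. Before fixing the settings, check wells withheld from calibration. The infected null should score near zero, while merged wild-type colonies and small mutant colonies survive. Conclusions should hold at nearby cutoffs.
7. Confirm the ranking with a matrix stain or reporter, since a filter tuned to remove mutant objects cannot itself prove a defect.

Use matrix labeling if films are confluent or the two size ranges overlap. For very large genuine communities, also skip local normalization: fit a Gaussian mixture to the intensities, subtract the lowest component mean, and apply a fixed threshold. Evidence for the size filter comes from one species and one phage, so let your null wells decide whether it is needed.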